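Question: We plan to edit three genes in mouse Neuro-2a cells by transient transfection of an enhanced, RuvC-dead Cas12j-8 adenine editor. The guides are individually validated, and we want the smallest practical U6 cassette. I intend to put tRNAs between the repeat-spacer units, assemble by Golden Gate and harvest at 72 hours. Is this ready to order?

Best answer: Consider what you're spending space on. Part of the cassette insures against a failure known from isolated protein, and isolated proteins can be poor predictors of what a whole cell will accomplish.

Without RuvC, Cas12j can't process arrays in vitro, hence your tRNAs. Yet in HEK293T cells this dead editor edits three sites from a plain array about as well as from single guides, and reportedly needs no 3′ ribozyme either. You may be carrying 140 needless bases, and success with your design would never reveal that. Because the mechanism is unknown, Neuro-2a needs its own check.

Order three consecutive repeat-spacer units and a terminator to go behind U6. Compare that with each single guide and a mixture of all three, keeping editor and total guide DNA equal. Keep it if it matches the mixture within replicate variation, and consider processing elements only if the array alone falls short.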